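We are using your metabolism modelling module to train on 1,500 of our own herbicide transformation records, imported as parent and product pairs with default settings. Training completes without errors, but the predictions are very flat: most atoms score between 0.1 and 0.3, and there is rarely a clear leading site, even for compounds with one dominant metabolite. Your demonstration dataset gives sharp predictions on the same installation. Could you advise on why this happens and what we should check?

The likeliest cause is that the imported pairs have missing or incorrect atom mapping, so the training labels are spread over atoms that did not react. Training can finish normally despite this.

Please inspect the assigned reaction sites for about 20 records alongside a few demonstration records. A simple hydroxylation should mark one position or its symmetry equivalents. If you see many sites or none, standardise salts, charges and tautomers, map the pairs by maximum common substructure alignment or with LocalMapper, and reimport with the mapping retained. Check whether the import used RXNMapper, which can mark spurious extra sites on pairs that omit co-reactants, probably by mapping existing atoms into the added group. Recheck the sites after remapping, and check glutathione and sugar conjugates particularly carefully.

If only some records have scattered sites, they may span several steps, as herbicide studies often list every downstream metabolite against the original parent. Split these into single steps or exclude them.

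If the labels are correct, check whether each metabolite of a parent is treated as a separate example, making a site positive in one record and negative in another. Combine sites by parent, and separate plant, soil and animal data where numbers allow.

As a quick test, train on 100 to 200 verified single-step records and predict those same compounds. Sharp scores point to the full dataset's labels. If they remain flat, compare training settings with the demonstration, especially training length and class weighting, and send us the log, settings and ten shareable records.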